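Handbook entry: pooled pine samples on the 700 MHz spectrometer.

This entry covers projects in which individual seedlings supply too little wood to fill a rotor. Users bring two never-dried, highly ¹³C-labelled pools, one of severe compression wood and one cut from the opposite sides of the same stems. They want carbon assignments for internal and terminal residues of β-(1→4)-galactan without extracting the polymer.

Use cross-polarisation proton-driven spin diffusion (CP-PDSD) with 30 ms mixing, and subtract opposite-wood slices at the galactose C4 shifts. Compression-wood galactan has restricted motion and considerable disorder even if never dried. Mobility selection therefore serves it poorly, and either form of INADEQUATE leaves gaps. Humidifying is unlikely to help.

1. Compare 1D CP with direct-polarisation spectra at 2 s and 20 s delays, because support for this procedure comes from young plants of one pine species. Continue if carbohydrate signals remain broad. Sharp galactan favoured at 2 s calls for direct-polarisation INADEQUATE.

2. Acquire the compression pool's 2D CP-PDSD at room temperature with 1 ms ramped contact, 2 s recycling and about 7 ms indirect acquisition. Spin at 14 kHz, which gives the same sideband spacing in ppm as 12 kHz at 600 MHz. Keep mixing at 30 ms for mostly intra-residue peaks, since 400 ms reaches neighbouring polymers.

3. Repeat identically for the opposite pool, which supplies a galactan-poor background.

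4. Process both with 50 Hz exponential broadening in the direct dimension and a squared sine bell in the indirect one. Unequal processing creates subtraction artefacts.

5. Extract slices at 78.5 ppm for 4-linked residues and 69.5 ppm for terminal residues, because C4 is the most distinctive carbon.

6. Calculate difference = compression slice − k × opposite slice to suppress overlapping signals. Start by matching cellulose C4 at 89 ppm, then vary k and discard peaks that move.

7. Check each difference for a full galactose pattern. Expect broad backbone peaks near 105 ppm (C1), within 72–76 ppm (C2, C3 and C5) and near 62 ppm (C6).

8. Verify enrichment on spare material by sugar analysis, immunolabelling or solution-state HSQC. Report shifts rather than amounts, because the reference contains some galactan and differs in other polymers.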